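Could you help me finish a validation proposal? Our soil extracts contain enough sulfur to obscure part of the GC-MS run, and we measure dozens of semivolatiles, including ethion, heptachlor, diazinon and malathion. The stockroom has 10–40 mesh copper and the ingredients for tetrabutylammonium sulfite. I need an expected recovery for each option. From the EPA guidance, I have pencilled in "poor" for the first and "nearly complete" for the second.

Writing "poor" would understate those four recoveries by tens of percentage points, because it applies guidance about powder to coarse granules. Enter roughly 85–90% for your copper. Sulfite is similar for typical compounds but can lose around half of some, so try the granules first.

1. Treat them with concentrated hydrochloric acid.
2. Triple-rinse successively with ultrapure water, methanol and dichloromethane.
3. Add portions until tarnishing ceases, then chill overnight in a refrigerator.
4. Measure triplicate soil-extract spikes against untreated controls, since these expectations are unproven outside pure solvent.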